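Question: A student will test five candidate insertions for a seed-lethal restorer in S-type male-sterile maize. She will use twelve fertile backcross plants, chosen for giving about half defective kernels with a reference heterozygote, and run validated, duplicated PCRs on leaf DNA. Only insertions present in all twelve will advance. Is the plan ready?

Model answer: An all-or-nothing rule invites concern, because it loses true cases that lack the required property, as an intensity cutoff in mass spectrometry deletes faint but real ions. In this maize, the danger comes from new restorers at other loci. Selected through pollen, they produce fertile plants without the original insertion, which then wrongly veto it.

That requires plants to be admitted on fertility alone. These twelve must also fail to complement the reference allele, whereas a plant carrying only a nonallelic restorer would give normal kernels and be left out. A confirmed absence is therefore real evidence against a candidate. She should run the PCRs as planned and advance the insertions found in all twelve.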